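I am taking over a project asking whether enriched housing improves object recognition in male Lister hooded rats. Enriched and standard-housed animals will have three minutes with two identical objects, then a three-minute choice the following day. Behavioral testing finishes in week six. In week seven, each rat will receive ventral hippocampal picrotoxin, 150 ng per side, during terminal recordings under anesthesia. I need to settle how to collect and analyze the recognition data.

That dose makes me stop and look at the calendar. Given ventrally just before a session, it reduces sample exploration in these rats and can produce wet dog shakes in most, with seizures in a few. A weak preference could then be either a side effect or a recognition problem. Since labs' findings differ, such a design calls for a local pilot against saline.

Here, though, the last object test is in week six and the first picrotoxin is in week seven. The drug cannot alter behavior that is already on video. An ordinary housing comparison will do.

First, I'll handle both groups equally and habituate them to the empty arena, so that neither finds the procedure stranger than the other does.

Second, I'll counterbalance which object is new and which side it stands on, mix the groups across the running order, and clean the objects and arena between trials.

Third, I'll write down the scoring rules before testing. Exploration will mean directing the nose at an object from close range, and merely sitting on it won't count. The same minimum exploration requirement will apply to both groups.

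Fourth, someone blind to housing will time each object in both phases. I'll tabulate sample exploration and locomotion as I would for any recognition experiment.

Fifth, I'll calculate (novel − familiar)/(novel + familiar) for each rat. I'll ask whether each group scores above zero and then compare the groups directly, allowing for shared cages because housing is assigned by cage. The report will give the difference, its confidence interval and the underlying object times.

The infusion details belong with the recording methods. I'll go ahead with the behavioral schedule as written and interpret the scores as a comparison of housing conditions, with no picrotoxin pilot for the object task.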